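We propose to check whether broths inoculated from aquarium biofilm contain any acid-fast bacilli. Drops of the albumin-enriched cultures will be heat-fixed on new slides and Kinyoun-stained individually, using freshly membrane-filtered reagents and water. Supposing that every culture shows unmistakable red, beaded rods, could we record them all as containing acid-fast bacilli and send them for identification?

Most reviewers would ask about mycobacteria from tap water, but your filtered water and reagents close that route.

I also considered that a lightly bound film is being wetted before it is read, and may partly come away. A carbon coating can similarly lift under an ionic liquid, so that a wetting measurement describes the support beneath. Your smears may well lose many cells, since albumin and heat retain them poorly without subsequent UV-C. That produces undercounts and false negatives.

To mislead you, however, the loss would have to bear on a count or an empty slide. You ask only about presence, and suppose every slide positive. Washing cells off cannot create red rods, and individual staining prevents their passing between slides.

On that outcome, your conclusion stands. Fix and stain as proposed, record acid-fast bacilli as present, and send the cultures for identification.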